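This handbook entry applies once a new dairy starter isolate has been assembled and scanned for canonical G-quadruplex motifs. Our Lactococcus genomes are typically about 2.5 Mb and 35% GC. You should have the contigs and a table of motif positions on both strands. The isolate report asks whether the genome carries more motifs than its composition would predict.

1. Shuffle within non-overlapping 1-kb windows, preserving dinucleotides, and rejoin them in order. Low-GC genomes often have kilobase-scale G-rich patches that produce motifs by chance, and windows preserve these patches.
2. Scan 1,000 such genomes identically to obtain the expectation. Calculate p = (1 + shuffles reaching the observed count)/1,001.
3. Shuffle whole contigs for comparison only, because this erases patches and inflates enrichment.
4. Base the report on the windowed test. An excess that disappears there is shared with the surrounding DNA, although function remains possible.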